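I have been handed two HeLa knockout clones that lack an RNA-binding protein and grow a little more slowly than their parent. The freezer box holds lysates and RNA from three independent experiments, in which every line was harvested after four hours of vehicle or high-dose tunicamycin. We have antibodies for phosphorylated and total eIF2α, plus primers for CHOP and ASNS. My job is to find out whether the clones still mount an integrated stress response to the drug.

Will these markers be sensitive enough? They can all stay flat when cells have adapted to weak, persistent stress. If I were looking for that, I would need an internally normalized ATF4 translation reporter, with ISRIB reversal and genetic rescue. But four hours of high-dose tunicamycin is a strong, acute challenge, which blots and transcripts detect well.

I will go ahead with the frozen samples, normalizing phospho-eIF2α to total eIF2α and both transcripts to stable reference genes. Then I will compare drug with vehicle in each line, using the parent as my positive control.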